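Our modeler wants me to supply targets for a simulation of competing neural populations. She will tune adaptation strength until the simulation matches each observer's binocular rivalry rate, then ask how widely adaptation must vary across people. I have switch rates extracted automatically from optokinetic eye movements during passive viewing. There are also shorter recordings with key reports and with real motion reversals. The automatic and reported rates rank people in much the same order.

Her conclusion depends on the spread of the rates, and agreement in rank says nothing about spread. Eye-based counts tend to raise the slowest observers and lower the fastest. If I send them untouched, she will probably infer too little variation in adaptation.

A constant false alarm rate f plus a detected fraction h would do this, giving measured = h × true + f. That account rests on little evidence, so I'll test it here. I'll regress automatic rates on reported rates across slow and fast observers, then check the slope and intercept against the real reversals, since report noise also flattens the line. Matching events within about 1.5 seconds of window around the typical lag, allowing for chance, will show whether brief percepts are preferentially missed. We shouldn't build that assumption into the simulation untested.

After checking whether errors vary with blinks or tracking loss, I'll compute targets as (measured − f)/h and verify them on held-out recordings. She will get raw rates, corrected rates and bootstrap sets that resample observers and repeat the calibration. I'll warn her that h and f may differ during passive viewing.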